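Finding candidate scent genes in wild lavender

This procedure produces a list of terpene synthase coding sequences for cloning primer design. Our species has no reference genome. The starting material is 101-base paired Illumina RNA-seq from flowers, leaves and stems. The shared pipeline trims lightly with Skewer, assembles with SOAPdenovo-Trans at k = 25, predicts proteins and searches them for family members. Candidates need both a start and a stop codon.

The detail that matters is that lightly trimmed reads are entering SOAPdenovo-Trans at k = 25. That pairing can cut conserved gene recovery by about half and leave far fewer complete open reading frames. No protein search can find an enzyme that never assembled.

1. Select the assembler before cleaning reads. Prefer Trinity or Trans-ABySS, because both tolerate light trimming and usually gain a little completeness from it.

2. Apply Rcorrector to the raw files, as correction generally improves recovery. Retain uncorrected files for checking variants, since real differences between polyploid gene copies may be erased.

3. Whenever SOAPdenovo-Trans is used, replace Skewer with Trimmomatic. Clip adapters, then apply `SLIDINGWINDOW:4:15 MINLEN:30` to the corrected reads. This is the most important change for that assembler, and it is worth sacrificing nearly one read in four.

4. Benchmark k = 21 and a multiple k-mer assembly against Trinity. Once reads are strictly filtered, SOAPdenovo-Trans can be at least as complete at these settings. Inspect multiple k-mer transcripts carefully before designing primers, because contiguity and accuracy can suffer.

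5. Include every tissue to increase coverage. Assemble the pooled reads, and also merge and cluster individual library assemblies. Neither route always wins, so weigh complete BUSCO genes against duplicated ones.

6. Confirm the cleaning choice by building light and strict versions from the same libraries. Q15 has limited support and may not be optimal. Score each version for BUSCO recovery, complete reading frames and reads mapping back. Three low scores, especially with elevated GC content, call for an adapter check and stricter trimming before further sequencing.

7. Search the best assembly for terpene synthases and design primers from intact candidates. Searching only now reduces the risk of overlooking a gene or chasing ends that were in the reads all along.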